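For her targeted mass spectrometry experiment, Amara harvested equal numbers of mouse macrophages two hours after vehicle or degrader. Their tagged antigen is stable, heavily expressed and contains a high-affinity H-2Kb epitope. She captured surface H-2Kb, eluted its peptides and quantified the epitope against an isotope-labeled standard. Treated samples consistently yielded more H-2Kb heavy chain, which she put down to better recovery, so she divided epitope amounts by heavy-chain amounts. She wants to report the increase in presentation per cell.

The extra heavy chain may be part of the response. Class I molecules depend on suitable peptides for export and stability, and these appear to be in short supply. Destroying a large antigen store can therefore increase the number of surface H-2Kb complexes. Amara's correction would then reduce the epitope's fold increase by exactly the heavy chain's fold increase.

She should express the epitope per input cell and subtract any antigen-free background. To correct recovery, she can add a fixed amount of H-2Kb carrying a distinguishable labeled peptide before capture. The degrader-dependent percentage is then 100 × (1 − untreated/treated), with total H-2Kb reported alongside it.

She should also measure surface H-2Kb and H-2Db with allotype-specific antibodies in expressing and parental cells, each given degrader or vehicle. A rise restricted to H-2Kb in expressing cells supports greater peptide supply. A parental rise indicates an antigen-independent drug effect. If both allotypes rise only in expressing cells, she should consider other epitopes or consequences of target loss. The evidence for increased totals is narrow, and no general effect size is known, so these measurements must decide.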